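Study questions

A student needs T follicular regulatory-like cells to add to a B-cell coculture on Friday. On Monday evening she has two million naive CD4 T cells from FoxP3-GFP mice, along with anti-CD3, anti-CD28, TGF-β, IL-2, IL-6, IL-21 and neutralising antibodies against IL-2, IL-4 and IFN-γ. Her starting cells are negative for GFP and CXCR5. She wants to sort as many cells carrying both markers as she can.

**1. What should go into her wells?**

She should add TGF-β, anti-IFN-γ and anti-IL-4 at seeding, and leave out the other cytokines and anti-IL-2. Starting doses, subject to titration, are 5 ng/mL for TGF-β and 10 µg/mL for each blocker. She coats flat-bottom 96-well plates with 2 µg/mL each of anti-CD3 and anti-CD28, then puts 4×10⁴ cells in 200 µL complete RPMI into each well. Her supply fills fifty wells, and crowding it into fewer would probably alter IL-2 levels. The cells stay in those wells until Friday morning, which is day 3.5. TGF-β cannot wait until Tuesday, since a day's delay gives FoxP3 with hardly any CXCR5.

**2. Why not use IL-2 to secure FoxP3, followed by IL-6, IL-21 and anti-IL-2 to raise CXCR5?**

TGF-β already switches on both, and the IL-2 the cells make is compatible with both. Supplementing it favours ordinary CXCR5-negative Tregs, and blocking it costs FoxP3. IL-6 with IL-21 removes nearly all FoxP3 from a primary culture, despite an early wave of double-positives. Applied after Treg induction, the pair still yields CXCR5+ cells that mostly lack FoxP3. Tregs sorted from immunised mice withstand these cytokines, but hers begin as naive cells.

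**3. How will she know it worked?**

She should set gates against wells without TGF-β, with added IL-2, and with IL-6 plus IL-21. On Wednesday morning only about a tenth will be double-positive, rising to around 40% or more by Friday's sort. That estimate comes from a single laboratory, so she must check her own yield. A surplus of FoxP3-only cells points to excess IL-2 or late TGF-β, and a surplus of CXCR5-only cells points to insufficient IL-2.

Because GFP can outlast FoxP3, she should stain an aliquot intracellularly. Sorted cells should be Bcl6-high, PD-1-high, CD25-low, GITR-positive and c-Maf-positive, and should suppress Tfh-driven switching to IgG1.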